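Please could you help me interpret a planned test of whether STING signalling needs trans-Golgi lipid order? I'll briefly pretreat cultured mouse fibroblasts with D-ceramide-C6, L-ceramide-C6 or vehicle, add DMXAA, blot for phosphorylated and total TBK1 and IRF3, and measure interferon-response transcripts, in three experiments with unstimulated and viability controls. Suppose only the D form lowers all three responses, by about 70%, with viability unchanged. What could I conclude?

The method depends on metabolism of the added lipid. In cultured mammalian cells such as HeLa, D-ceramide-C6 reaches the Golgi and is converted by sphingomyelin synthase into short-chain sphingomyelin, which packs poorly with cholesterol and disturbs ordered domains. The L form is a poor substrate and controls for loading cells with a similar lipid. Mouse fibroblasts have the required enzyme and cholesterol-rich trans-Golgi membranes, and their STING responds to DMXAA, so the method should transfer well.

One alternative is that STING never reaches the Golgi. Ceramide can disturb membrane traffic, and failed delivery would lower all three readouts together. However, short-chain sphingomyelin is made in the later Golgi, and its expected trafficking effect is chiefly on export from that compartment. Explaining a 70% loss would require a substantial block or delay in arrival from the endoplasmic reticulum, which is less likely after brief pretreatment. Imaging STING against a trans-Golgi marker at the time of the blots would check this directly.

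Ceramide can also stimulate protein phosphatases, potentially with a preference for the natural isomer, so the L control does not fully exclude faster dephosphorylation of TBK1 or IRF3. An effect large enough to explain the result should also suppress their activation by a STING-independent stimulus such as poly(I:C). It remains a secondary possibility, whereas disturbed Golgi packing is an expected effect of the treatment at the very place where palmitoylated STING clusters.

Provided total TBK1 and IRF3 hold steady, the result would show that D-ceramide-C6 stereospecifically inhibits STING signalling by about 70%, at or before TBK1 phosphorylation, without killing the cells. It would support a need for trans-Golgi lipid order for full signalling, and that is the likeliest reading, with the change in order inferred from the reagent's action rather than measured.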